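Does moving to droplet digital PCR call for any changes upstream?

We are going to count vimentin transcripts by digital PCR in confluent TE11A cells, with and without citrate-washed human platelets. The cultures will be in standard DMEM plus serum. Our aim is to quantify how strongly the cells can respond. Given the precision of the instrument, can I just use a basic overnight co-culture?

Digital PCR will faithfully count an understated response, because the limitation is in the culture well. TE11A cells respond to platelets in plain DMEM with serum, but their vimentin mRNA rises further with 2 mM EGTA, which chelates calcium. Overshooting 3 mM leaves almost no induction.

After a medium change, bring both treated and control wells to 2 mM EGTA. Add platelets to the treated wells without delay, at roughly 2 × 10⁷/mL. Wait 18–20 hours with the EGTA in place, wash away the platelets, and take that RNA to the instrument.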